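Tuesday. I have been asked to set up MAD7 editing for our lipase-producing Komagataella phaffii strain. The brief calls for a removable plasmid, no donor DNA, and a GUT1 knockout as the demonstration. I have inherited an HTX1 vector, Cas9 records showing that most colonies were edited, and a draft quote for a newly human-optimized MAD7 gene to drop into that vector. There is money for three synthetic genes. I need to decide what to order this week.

The Cas9 records tempt me to approve the quote, but what else would I be inheriting? The map shows an SV40 nuclear localization signal. With human-codon MAD7 in this yeast, that usually means next to no editing. I'll replace it with the signal from K. phaffii Set7, directly in frame after full-length MAD7, with the stop moved to the end. I won't keep both, since I have no evidence about stacking them.

That settles only half the design. The vendor's fresh optimization could be excellent or mediocre even with Set7, because synonymous versions differ severalfold. I need to treat sequence and signal as one part.

My first order will be an exact copy of a human version validated with Set7, marked "do not reoptimize." The other two will be a second human version and the developer's E. coli version, both with Set7.

These preferences have little backing beyond one locus, so I'll compare all three using one GUT1 guide. I'll count transformants against empty vector, patch 50 random colonies each onto glycerol, and sequence several poor growers.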